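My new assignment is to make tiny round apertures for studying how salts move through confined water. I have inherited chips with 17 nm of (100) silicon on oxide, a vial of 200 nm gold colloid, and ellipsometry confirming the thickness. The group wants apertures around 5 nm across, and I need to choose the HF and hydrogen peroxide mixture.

Most people would pick any HF-rich bath, as for thick wafers. Here, though, oxide blocks the gold's descent, and around 0.15 M peroxide can drive it sideways, leaving long, narrow slits. I need about 20 mM peroxide with the HF still concentrated. I will mix fresh water, 49% HF and 30% peroxide at 160:320:1 by volume and etch for a minute, with full precautions against this potentially lethal acid. The evidence is only qualitative, so I will scan wide SEM fields and halve the peroxide alone if slits show up.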